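Whatever surrounds a sample in quantity has many chances to act on it, however inert its reputation. I have been reading about sorbitol, used to set osmolarity around excised lymphatic vessels. It slows their rhythm in its own right, possibly by being metabolised, so mannitol is preferred for short recordings.

Nitrogen does something comparable when used to pressurise a flexible porous crystal. The heat of the crystal's transition dwindles, partly because some powder changes form and probably also because gas stays inside. Both supposed spectators alter the thing measured.

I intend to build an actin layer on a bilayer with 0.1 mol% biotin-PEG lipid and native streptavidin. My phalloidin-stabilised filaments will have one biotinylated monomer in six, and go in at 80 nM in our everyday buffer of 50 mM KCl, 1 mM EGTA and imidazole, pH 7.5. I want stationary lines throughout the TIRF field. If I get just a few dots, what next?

I too have inherited a bulk ingredient without questioning it, and at such an excess over protein it may set how readily things happen. My sorbitol or nitrogen is KCl. The comparison tempts me to remove it, but here the match breaks down. Actin and native streptavidin are both negative, and more salt helps them meet, probably by screening their repulsion. My dots could be long filaments caught at one point, which I might mistake for fragments and throw away.

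Salt governs whether biotin reaches the linker, so I mustn't treat it as just a way to reduce sticking. Avidin wants 50 mM and almost fails at 1 M, neutravidin takes either, and my streptavidin wants 0.5–1 M. I will look for waving filaments in widefield, raise KCl into that range before adding more actin, wait ten minutes and rinse without lowering it. A matching chamber with biotin-blocked streptavidin should then tell me whether the attachment is specific.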